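When does a measurement include more than its name admits?

Alginate, a seaweed gelling agent, is often quantified by adding calcium chloride to an extract and weighing what settles. With mild extracts, much of that pellet can be other material, including fucose-rich polysaccharide, so the yield is exaggerated.

The blood protein ANGPTL3 inhibits a lipase when three of its chains join together. Ordinary antibody assays also detect lone chains, which appear to be inactive and to predominate in serum, so they exaggerate the active supply.

Each reports a whole as though it were one part.

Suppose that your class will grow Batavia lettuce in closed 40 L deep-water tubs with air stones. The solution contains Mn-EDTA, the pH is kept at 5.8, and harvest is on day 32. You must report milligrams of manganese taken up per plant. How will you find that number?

Match the parts before choosing.

| Case | Handy total | Wanted part | Also counted |
|---|---|---|---|
| Seaweed | Pellet mass | Alginate | Other solids |
| Serum | Antibody signal | Three-chain form | Lone chains |
| Lettuce | Manganese depletion | Uptake | Losses of unconfirmed cause |

The pattern predicts that depletion will err high. The size is particular to each growing system: the unrecovered share may be nil or exceed half. It can be large despite chelation, pH 5.8 and tidy budgets for other nutrients.

To measure the wanted part:

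- Separate each plant into young leaves, mature leaves and roots. Mature leaves can be two to six times richer than young ones.
- Dry, weigh and analyse each portion, then add up kilograms times mg/kg.
- Don't explain away a shortfall as root storage.
- If tissues go unanalysed, label depletion an upper bound and use no stock correction factor.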